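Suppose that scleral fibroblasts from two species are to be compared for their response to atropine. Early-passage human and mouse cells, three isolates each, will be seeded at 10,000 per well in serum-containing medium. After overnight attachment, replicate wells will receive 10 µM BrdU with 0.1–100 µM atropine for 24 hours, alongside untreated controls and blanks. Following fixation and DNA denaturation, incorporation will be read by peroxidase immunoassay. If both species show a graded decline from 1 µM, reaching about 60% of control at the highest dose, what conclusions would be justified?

The assay measures total BrdU incorporated per well over 24 hours, which depends on both the number of attached cells and their DNA synthesis. Because atropine and label are added together to equally seeded wells, a graded fall is reasonably read as reduced entry into, or progress through, S phase. Cell death or detachment could also contribute, but would have to remove roughly 40% of the labelled cells to explain the whole effect at the top dose. Some toxicity at 100 µM is possible, whereas it is an unlikely explanation for a decline beginning at 1 µM. Direct interference with peroxidase is also unlikely, since the drug is washed away before detection.

The concentration range limits any claim about mechanism. Atropine binds muscarinic receptors with roughly nanomolar affinity, so even 0.1 µM should occupy nearly all of them unless a substantial amount of agonist is competing. None has been added. An effect that starts at 1 µM and keeps growing to 100 µM could therefore well involve other targets.

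The species comparison is also limited by the fact that mouse and human cells may grow at different rates and approach confluence differently. Expressing each isolate relative to its own blank-corrected control handles most of this, provided the controls remain subconfluent and the signal is unsaturated. Three isolates each can show broad similarity, but cannot exclude modest differences in sensitivity.

The justified conclusion is that atropine reduces BrdU incorporation in a concentration-dependent way in scleral fibroblasts of both species, by about 40% at 100 µM, most likely reflecting a broadly similar inhibition of proliferation. Half-maximal inhibition relative to control was not reached, so no such concentration should be quoted. The results do not establish muscarinic mediation or explain atropine's action in myopia. Parallel cell counts and viability measurements would confirm the cytostatic reading, and carbachol competition with a structurally unrelated antagonist for comparison would address the mechanism.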